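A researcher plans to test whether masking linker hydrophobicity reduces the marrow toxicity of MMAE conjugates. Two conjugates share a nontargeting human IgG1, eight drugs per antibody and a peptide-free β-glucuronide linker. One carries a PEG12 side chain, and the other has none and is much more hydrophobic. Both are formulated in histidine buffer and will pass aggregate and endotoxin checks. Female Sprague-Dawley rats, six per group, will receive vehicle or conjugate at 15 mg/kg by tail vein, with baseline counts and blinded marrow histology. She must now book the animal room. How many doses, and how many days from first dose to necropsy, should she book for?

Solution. Start with whether one injection can produce a readable lesion. At about 150 kDa, 15 mg/kg of antibody is 100 nmol/kg, and eight drugs apiece gives nearly 0.6 mg/kg of MMAE. That is a substantial load for a rat. No target is required, because nonspecific uptake delivers conjugate to lysosomes, where β-glucuronidase releases the drug without needing a peptide sequence. One dose should therefore suffice. Repeating it would risk losing the more affected animals and invite antibodies against human IgG.

Next, set the clock by the tissue. MMAE arrests dividing precursors, which die over the following day or two, while maturing cells continue to leave the marrow. Cellularity should be lowest around three to five days after dosing. Circulating neutrophils lag behind, and red cells much further, but the endpoint here is histology, so there is no reason to wait for them. After a week or more, regeneration could make a badly injured marrow look deceptively healthy.

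The most serious question is whether one necropsy day is fair to both conjugates. Antibody, loading and buffer match, and aggregates and endotoxin are covered, but the hydrophobic version will probably clear much faster, releasing its MMAE in an early burst. The PEG12 version will linger, so an early examination might mistake postponed injury for protection. However, nonspecific uptake follows plasma concentration, which is highest just after injection for both. Slower clearance should mainly lower and broaden the release of drug, with its peak still falling in the first few days. By four days, rapidly cycling precursors will have passed through several divisions under either exposure, while the hydrophobic group will have had little time to rebound. A somewhat later trough with PEG12 remains possible, but is unlikely to reverse a comparison of acute damage.

She should book for a single dose on day 0, with necropsy of all three groups on day 4, about 96 hours later. Confidence is high on the dose count and reasonably good on the exact day.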